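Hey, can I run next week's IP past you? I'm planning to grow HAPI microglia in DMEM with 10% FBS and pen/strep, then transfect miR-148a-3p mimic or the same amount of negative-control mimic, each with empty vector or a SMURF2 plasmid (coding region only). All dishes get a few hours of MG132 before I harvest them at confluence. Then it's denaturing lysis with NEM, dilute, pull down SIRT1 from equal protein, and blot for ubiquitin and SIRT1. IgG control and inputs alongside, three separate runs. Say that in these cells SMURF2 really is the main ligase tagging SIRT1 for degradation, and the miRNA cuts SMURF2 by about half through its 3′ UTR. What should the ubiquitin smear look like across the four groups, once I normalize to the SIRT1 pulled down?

I start with what the ratio measures. The mimic lowers endogenous SMURF2, so each SIRT1 molecule gets tagged less often, and MG132 lets the tagged forms accumulate. Denaturing lysis with NEM preserves the chains and strips off binding partners, so the smear should belong to SIRT1. The plasmid lacks the 3′ UTR, so it should escape the mimic.

I wonder whether MG132 could flatten the differences by depleting free ubiquitin or letting every group reach a ceiling. That would require tagging to stop depending on ligase levels, which is unlikely over a few hours, when most SIRT1 should remain unmodified.

I also think about transfection, since untransfected cells dilute both effects and plasmids usually enter microglial lines less readily than mimics. If only a small minority took up plasmid, rescue could look partial. Overexpression generally exceeds a twofold knockdown comfortably in the cells that receive it, though, so I'd expect this to affect the size of the changes more than their direction.

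So I'd expect a baseline smear above SIRT1 with control mimic plus empty vector, and the weakest smear, roughly half to somewhat more than half of baseline, with miR-148a-3p plus empty vector. Control mimic plus SMURF2 should be strongest. The miRNA plus SMURF2 should return to baseline or above, probably close to SMURF2 alone but slightly lower because the endogenous share is still repressed. IgG should be essentially blank. Input SIRT1 should trend the opposite way, which can mute the raw smear differences, so your normalization is the right one.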